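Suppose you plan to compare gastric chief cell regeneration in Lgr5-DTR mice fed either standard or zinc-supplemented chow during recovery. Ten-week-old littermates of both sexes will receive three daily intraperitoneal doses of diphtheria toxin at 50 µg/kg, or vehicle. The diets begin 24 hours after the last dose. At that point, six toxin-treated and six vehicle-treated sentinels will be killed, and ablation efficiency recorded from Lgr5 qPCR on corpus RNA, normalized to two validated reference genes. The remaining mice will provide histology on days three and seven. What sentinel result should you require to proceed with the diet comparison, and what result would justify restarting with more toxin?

We need the sentinels to show that enough chief cells have died for there to be regeneration to compare. Zinc cannot have altered the preceding dosing, since the diets start afterwards. Two validated reference genes make a normalization artefact unlikely, and six mice per group should reveal a large change. It is tempting, then, to require something like an 80% fall in Lgr5 and restart otherwise.

But what are we measuring? Bulk Lgr5 RNA reflects the number of expressing cells multiplied by expression per cell, and we sample 72 hours after the first dose, when the glands are already responding to injury. Lgr5 is a Wnt target that marks only a subset of chief cells at rest. If survivors or neighbours turn it up during repair, we could see nearly normal RNA after excellent killing. For illustration, a fifth as many cells expressing four times as much would read as only 20% ablation.

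Would the toxin remove those cells too? They should also make the receptor, but cells switching on around or after the last injection may well be alive at collection. Findings on that rebound vary between labs, and we do not know how large it is here, yet it could lead us to discard a good cohort and escalate an already substantial dose, adding injury in other Lgr5-expressing organs. Nor is a low value decisive, because injured chief cells can change their expression without dying.

So we should fix a strip of corpus from each existing sentinel, matched for region, and count chief cells per gland using intrinsic factor staining alongside nuclei and gland-base morphology. We proceed if treated mice show clear, consistent cell loss against vehicle, even if Lgr5 RNA has barely fallen. Restarting with more toxin is justified only if the gland bases remain essentially intact despite a batch confirmed to be active. Any qPCR cutoff alone carries too much risk of mistaking early repair for failed ablation.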